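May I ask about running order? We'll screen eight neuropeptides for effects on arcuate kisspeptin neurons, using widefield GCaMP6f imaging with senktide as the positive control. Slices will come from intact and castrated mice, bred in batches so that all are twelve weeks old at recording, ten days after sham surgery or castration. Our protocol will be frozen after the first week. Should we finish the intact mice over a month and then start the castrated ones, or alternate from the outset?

Age is the common objection to running groups in blocks, but your staggered breeding removes it. The order matters because it decides which samples you will have seen when the protocol becomes final. Treatments can move a sensor's baseline, so settings approved on controls alone may leave treated cells no room to respond.

A first week of intact slices would favour strong illumination. Castrated slices could then saturate, so that excitatory peptides looked weak or indistinguishable from senktide, and you would misrank your hits.

Alternate from the outset. After gonadectomy these neurons can rest at several times their intact brightness, even with apparently similar indicator protein and no more spontaneous events. Use the first week to test illumination in both groups with your strongest senktide application. Freeze exposure and gain, but allow each group its own measured light level if necessary, so that baselines match and the positive control stays below saturation in both.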